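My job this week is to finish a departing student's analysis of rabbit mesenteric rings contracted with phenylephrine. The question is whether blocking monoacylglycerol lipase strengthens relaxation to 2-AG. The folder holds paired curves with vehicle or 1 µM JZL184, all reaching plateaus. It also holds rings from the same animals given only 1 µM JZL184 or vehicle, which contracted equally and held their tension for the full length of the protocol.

Micromolar JZL184 would worry me if it relaxed the preparation itself, as it can in rat mesenteric arteries, because lost tone can pass for a stronger 2-AG response. Here, the rings given inhibitor alone matched vehicle throughout, at the same concentration and in the same tissue. I have no reason to repeat anything at a lower dose.

I'll express relaxation as a percentage of each ring's phenylephrine-induced tension, fit the curves, and compare pEC50 values within animals. If JZL184 shifts the curve leftward, I'll report that as potentiation.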